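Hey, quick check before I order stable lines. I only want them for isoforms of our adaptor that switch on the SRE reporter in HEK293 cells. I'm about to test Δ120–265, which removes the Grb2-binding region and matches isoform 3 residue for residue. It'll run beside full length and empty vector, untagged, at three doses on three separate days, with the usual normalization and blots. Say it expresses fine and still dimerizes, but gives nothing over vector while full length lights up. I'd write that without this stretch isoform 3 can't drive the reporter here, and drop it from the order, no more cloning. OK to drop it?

An adaptor that loses its Grb2-binding region would be expected to lose its route through SOS, Ras and ERK to the SRE, so a silent reporter makes mechanistic sense. What would have to be true for isoform 3 to be active despite that result?

The strongest possibility would be that the deletion differs from the natural isoform, since splicing can add junction residues or change a terminus. Here the two match residue for residue, and there is no tag to interfere, so the protein being tested is isoform 3 itself. Even if the deletion alters folding or localization, that would be a property of the isoform.

Could the assay miss its activity? Adaptors can suppress signaling when overexpressed by separating their partners into incomplete complexes, but three doses, with full length responding alongside, make a hidden active window unlikely. The blots address poor expression, dimerization argues against gross misfolding, and three separate days guard against a bad transfection. Isoform 3 might work with another stimulus or in another cell type, but the claim is limited to this setting, which is also the basis for the order. I see no particular reason that stable expression would reverse the answer.

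The wording holds up too, because it attributes the loss to the missing stretch without claiming that Grb2 binding is the only function within those 146 residues.

If the results come out as described, I'd be comfortable writing that sentence and dropping isoform 3, with no more cloning.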